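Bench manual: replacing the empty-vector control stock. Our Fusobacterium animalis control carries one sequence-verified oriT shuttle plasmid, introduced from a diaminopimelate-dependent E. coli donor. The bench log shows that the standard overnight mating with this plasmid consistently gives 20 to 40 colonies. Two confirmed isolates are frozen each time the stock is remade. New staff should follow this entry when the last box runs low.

Use the standard mating unchanged. Larger cultures and a recipient pretreatment of 12% ethanol for 15 minutes are worth considering when this species' low transfer rate limits recovery of many independent clones. Here you need two isolates of one plasmid and already get dozens.

1. Mate washed, untreated cells anaerobically at the usual scale, since that yield is sufficient.
2. Select on antibiotic agar lacking diaminopimelate, so that neither parent grows.
3. Restreak four colonies to obtain pure isolates with spares.
4. Confirm the plasmid by PCR to exclude false positives, and freeze two.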